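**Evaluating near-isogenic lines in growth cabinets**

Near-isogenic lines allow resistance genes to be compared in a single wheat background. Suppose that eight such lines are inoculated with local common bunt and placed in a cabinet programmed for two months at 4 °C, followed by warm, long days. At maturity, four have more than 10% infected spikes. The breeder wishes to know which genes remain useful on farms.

Sow the same lines with the same inoculum in replicated autumn field plots before rejecting any gene. A gene counts as overcome when infected spikes exceed 10% of the total in repeated field seasons, and a cabinet failure alone remains unconfirmed. A shared background and precise controls do not make that threshold portable, because sustained chilling followed by indoor growth can compromise some resistances while sparing others. No single correction will therefore work. The evidence is limited and comes from greenhouses, so compare cabinet and field verdicts for each line.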